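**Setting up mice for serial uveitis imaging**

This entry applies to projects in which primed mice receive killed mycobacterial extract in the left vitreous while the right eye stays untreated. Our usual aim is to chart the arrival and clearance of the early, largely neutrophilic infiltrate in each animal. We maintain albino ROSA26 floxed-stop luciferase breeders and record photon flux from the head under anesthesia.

Every cell that has expressed Cre, along with its descendants, can emit light. An eye reading therefore includes a large, unsteady contribution from nearby tissue.

1. Cross the breeders to LysM-Cre. Although S100A8-Cre is nominally more specific, it can miss a neutrophil-rich eye in vivo. This choice matters most.
2. Screen at baseline, and remove mice with eye signals beyond two standard deviations of the genotype mean, because they distort comparisons.
3. Give luciferin from one aliquoted lot ten minutes ahead for consistency. Apply phenylephrine to widen the pupils, and mask the ears and snout to block skin light.
4. Average three or four exposures, initially three minutes each, to reduce noise.
5. Report (left eye flux − right eye flux) / crown fur flux, which corrects for that day's background.
6. Pilot against baseline, shams and flow cytometry, because the driver preference has little evidence behind it. Accept a line only on its contrast in live mice.
7. Determine the neutrophil proportion by cytometry, since LysM gives only a relative myeloid signal.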